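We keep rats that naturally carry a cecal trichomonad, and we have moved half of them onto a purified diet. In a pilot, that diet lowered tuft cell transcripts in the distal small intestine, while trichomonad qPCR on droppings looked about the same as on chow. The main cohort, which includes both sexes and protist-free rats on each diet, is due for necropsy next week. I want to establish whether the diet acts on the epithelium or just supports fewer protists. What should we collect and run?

The usual approach is to compare droppings and treat equal copies as equal colonization, but shedding can hold steady while the resident population falls. In mice carrying Tritrichomonas, cecal burden is the measure that tracks ileal tuft transcripts. That evidence is limited and may not transfer to rats or diets, so collect paired samples and check.

1. Take cecal contents, feces and distal ileal tissue from every rat, including the protist-free controls. The cecal sample matters most. Ileal contents are a poor substitute because their protist qPCR can fail or scatter widely.
2. Weigh about 150 mg of contents or feces. Bead-beat, hold at 95°C for five minutes, bead-beat again and purify the DNA.
3. Run ribosomal DNA qPCR with primers verified for your trichomonad. Dilute purified amplicon from 10⁷ copies downward, using copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Express results as copies per gram, because life stages differ in genome content. Record total cecal content mass too, as diet can change it.
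4. Plot each rat's Pou2f3 and Sucnr1 against cecal copies, and separately against fecal copies.
5. Fit expression against cecal burden, diet and sex. One line for both diets supports a burden explanation. Lower expression at comparable burdens points to something additional.
6. Count DCLK1-positive cells along a whole distal intestinal roll, examining the sexes separately.
7. If a direct effect still seems likely, compare responses on both diets to succinate in drinking water. The mouse regimen is 100 mM for four weeks, which needs piloting in rats and could mask partial inhibition.

Do not use cecal succinate in place of the qPCR, since it can remain high as the response weakens. If cecal copies and transcripts fall together, report an association with lower burden. Changes in the microbiota or in local succinate would still be possible.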